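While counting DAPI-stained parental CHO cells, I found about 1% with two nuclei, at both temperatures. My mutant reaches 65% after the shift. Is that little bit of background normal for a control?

Yes, about 1% binucleate cells is normal for CHO, which occasionally fail cytokinesis even in healthy cultures. Seeing the same rate at both temperatures shows that the shift alone isn't causing it, so your mutant's 65% is a clear phenotype.

Report the background as it is, ideally from at least 300 cells per condition in three independent experiments, including the unshifted mutant. A phase contrast image or membrane stain helps you avoid scoring two neighbours as one cell.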